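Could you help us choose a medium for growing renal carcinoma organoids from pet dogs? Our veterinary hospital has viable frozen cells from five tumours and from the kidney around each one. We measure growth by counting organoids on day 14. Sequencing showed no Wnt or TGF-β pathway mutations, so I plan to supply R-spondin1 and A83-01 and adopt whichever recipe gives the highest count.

The highest count may include normal kidney organoids, and mutations predict requirements poorly. Adult human renal carcinomas generally need EGF but manage without R-spondin1 and A83-01, which benefit normal epithelium. Keeping EGF and dropping those two is therefore your candidate, though it needs checking in dogs.

Plate equal numbers of tumour and normal cells separately, in complete medium and in versions lacking one factor each. Divide day 14 counts by each sample's complete-medium count. Remove factors where tumour stays near one while normal falls, then confirm the combined omissions over several passages.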